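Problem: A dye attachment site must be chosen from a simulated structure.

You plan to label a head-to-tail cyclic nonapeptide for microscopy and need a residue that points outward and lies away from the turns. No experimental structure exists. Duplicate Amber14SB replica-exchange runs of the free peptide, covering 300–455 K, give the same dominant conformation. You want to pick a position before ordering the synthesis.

Verify the backbone first, because a misplaced turn can redirect side chains. Duplicates can share a wrong basin when escape requires coupled ψ flips. Different protocols tend to make different mistakes while revisiting the native basin, so combine them.

1. Simulate Amber96 and Amber14SB in generalized Born solvent, each by replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K).
2. Remove the first 10%, merge equal numbers of 300 K frames per protocol, and align the backbones.
3. Retain the coordinate principal components covering 80% of the variance, and cluster with HDBSCAN.
4. Choose the site from the largest cluster's centroid, and check that it stays exposed across that cluster.

If your original conformation appears under only one protocol, repeat that protocol with a ceiling hot enough for repeated two-way flips. A drop in its 300 K population points to trapping.

Pooling mainly guards against an unlucky protocol, and its cluster sizes are not equilibrium probabilities. Support comes mostly from rigid peptides, so check a costly choice by NMR.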